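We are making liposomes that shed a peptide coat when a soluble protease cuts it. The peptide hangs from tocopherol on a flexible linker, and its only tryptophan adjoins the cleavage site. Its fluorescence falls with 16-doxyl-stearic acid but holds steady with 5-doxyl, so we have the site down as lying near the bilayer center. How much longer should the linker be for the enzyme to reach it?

A redesign now could waste a synthesis on a site already in water. Quenching by 16-doxyl alone cannot establish depth, as that label probably bends back to the interface.

First verify attachment to the liposomes using the di-8-ANEPPS excitation ratio. Then obtain acrylamide slopes, plotting unquenched/quenched intensity against concentration, in buffer and on liposomes. A largely preserved slope and emission near 350 nm mean the attached peptide's tryptophan is exposed, so try cleavage with your present linker. Redesign for burial only if the slope collapses and emission moves to shorter wavelengths.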